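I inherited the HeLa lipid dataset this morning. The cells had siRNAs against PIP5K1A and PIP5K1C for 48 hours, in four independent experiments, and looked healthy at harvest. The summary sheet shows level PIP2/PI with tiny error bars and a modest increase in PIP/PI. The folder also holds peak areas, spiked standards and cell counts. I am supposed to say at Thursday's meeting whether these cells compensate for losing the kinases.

I must check PI itself first, dividing it by its standard and comparing matched wells alongside their counts. This double knockdown can deplete PI in healthy cells, though nobody knows how commonly. Losing a fifth would mask an equal PIP2 loss and lift PIP/PI by a quarter.

Unless PI's confidence interval excludes a shift that matters, I will recalculate each standard-corrected lipid per cell. If that is too noisy, Thursday's answer is "undetermined," and I will propose a 30-minute PIP5K inhibitor titration with PI rechecked. I cannot claim compensation yet.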